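Comparing survival between groups is the logrank test's job, and I've been reading about where it falls short. In worms at 25°C, diet mostly affects early adult mortality. Later death rates match or even reverse, so a test accumulated across all ages may find nothing. My general note is that a small net difference can contain large differences in the parts.

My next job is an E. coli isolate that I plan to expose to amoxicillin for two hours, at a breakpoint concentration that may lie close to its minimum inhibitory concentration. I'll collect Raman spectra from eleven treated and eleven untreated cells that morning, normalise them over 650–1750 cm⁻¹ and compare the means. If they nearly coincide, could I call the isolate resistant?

I would be summing over cells as that test sums over ages. Cells that gain nucleic-acid signal and lose protein signal correspond to the early benefit. Unchanged cells are the ages with equal mortality, and cells with the reverse shift are the late reversal. Susceptible E. coli can contain all three near the inhibitory threshold. Matching means could therefore lead me to dismiss a drug that works.

The worm remedy, weighting early deaths, won't transfer, because I need both directions to count. A linear classifier won't serve either, with normal cells lying between the two responding groups.

I'll subtract the morning's control mean from each spectrum and pass each difference to a radial-kernel support vector machine, trained on susceptible cells with and without inhibitory amoxicillin. Then the eleven treated cells vote. I'll run both breakpoints, calling the isolate susceptible if "effect" wins at the susceptible breakpoint, and resistant only if "no effect" wins at the resistant one.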